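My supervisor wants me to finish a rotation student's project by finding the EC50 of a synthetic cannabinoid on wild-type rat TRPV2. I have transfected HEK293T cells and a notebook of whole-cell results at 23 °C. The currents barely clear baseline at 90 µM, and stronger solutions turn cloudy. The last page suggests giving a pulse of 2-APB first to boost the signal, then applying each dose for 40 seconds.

A bigger signal would solve only half of my problem. Even sensitized channels can take many minutes to respond fully at room temperature, so 40-second readings would fall short. Nor can I assume that 2-APB substitutes for heat priming. I need to prime with heat and then stay warm.

Using calcium-free solutions and a new coverslip for each cell, I will break in at 25 °C, hold at −70 mV, and ramp once to about 60 °C at 5 °C/s with no drug present. Inward current should surge near 55 °C. Then I will keep the perfusate at 42 °C, take a baseline, and follow voltage ramps through 10, 30, 60 and 90 µM, letting each response flatten.

I will fit baseline-subtracted currents at −100 and +100 mV separately to I = Imax/[1 + (EC50/c)^h], for concentration c and slope h. Vehicle and untransfected controls need identical heating. The method is only lightly tested, so I will quote an apparent EC50 for these conditions only if my currents level off over time and across the highest doses.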